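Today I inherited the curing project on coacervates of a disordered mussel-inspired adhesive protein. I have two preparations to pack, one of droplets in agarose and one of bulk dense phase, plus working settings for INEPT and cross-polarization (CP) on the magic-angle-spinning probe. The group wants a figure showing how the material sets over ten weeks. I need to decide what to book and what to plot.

A quick plot labeling INEPT as "liquid remaining" could show the adhesive melting when it has done nothing of the sort. That signal can grow and sharpen with solid already accumulated, probably because the protein still in the liquid tumbles faster.

So I need an independent curve for each signal, with INEPT free to turn upward. I will measure straight after packing and often for two days, since a few hours can be enough to make solid. Then I will book weekly slots, keeping them even if CP goes flat, because INEPT could go on rising.

I also need proton and carbon T2 values at each visit. Dividing area by exp(−tH/T2H − tC/T2C), with my total transfer delays as tH and tC, approximates the relative mobile population. I won't interpret session differences near 10%.

The bulk sample may build solid more slowly and rise less. Experience elsewhere is mixed, though, and an adhesive might harden throughout. I will check both preparations' linewidths and age spares for microscopy and supernatant gels, in case they dissolve or degrade.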